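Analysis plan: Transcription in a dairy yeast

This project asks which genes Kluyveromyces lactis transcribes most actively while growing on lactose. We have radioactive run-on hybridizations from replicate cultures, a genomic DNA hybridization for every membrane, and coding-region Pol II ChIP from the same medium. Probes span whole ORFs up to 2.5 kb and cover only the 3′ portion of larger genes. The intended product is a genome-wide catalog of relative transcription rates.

**Rationale.** A catalog based directly on DNA-normalized signal could systematically underrate large genes. In Saccharomyces, such signal decreases with ORF length, while Pol II ChIP decreases only slightly. Because ChIP involves no run-on labeling, we will retain its trend and regard any steeper decrease as technical. An offset between probe types would be insufficient, as the distortion also runs continuously through each type.

**Preparation.** Run-on intensities will be divided by their own membrane's genomic DNA intensities, normalized and averaged, with no further division by length. For genes present in both assays, we will convert log2 run-on and log2 ChIP to z-scores and store the run-on log2 mean and standard deviation (SD).

**Estimation.** Genes will be partitioned at 2.5 kb. Within each partition, each assay's z-scores will be smoothed against ORF length L by lowess, with a 20% span that we will enlarge if the fit is ragged. We will then calculate:

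bias(L) = smoothed run-on(L) − smoothed ChIP(L)

corrected log2 rate = (run-on z − bias(L)) × SD + mean

Back-transformed values will determine catalog order. Individual ChIP values will never be subtracted, since they include inactive polymerases and would also strip out real differences in activity.

**Decision rule.** The procedure rests on one Saccharomyces platform, and its separate contribution to accuracy is unknown. We will therefore plot the fold error, 2^(bias × SD), for K. lactis and omit the adjustment if the two assays' curves coincide.

**Verification.** Adjusted rates should parallel ChIP across lengths without an additional discontinuity at 2.5 kb. We will also seek independent Pol II and H3K36me3 profiles and compare their Spearman correlations with the original and adjusted rates.

**Limitations.** We assume that the ChIP trend is biological and that polymerases travel at the same speed on all genes. Our double-stranded probes cannot distinguish sense from antisense transcription.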